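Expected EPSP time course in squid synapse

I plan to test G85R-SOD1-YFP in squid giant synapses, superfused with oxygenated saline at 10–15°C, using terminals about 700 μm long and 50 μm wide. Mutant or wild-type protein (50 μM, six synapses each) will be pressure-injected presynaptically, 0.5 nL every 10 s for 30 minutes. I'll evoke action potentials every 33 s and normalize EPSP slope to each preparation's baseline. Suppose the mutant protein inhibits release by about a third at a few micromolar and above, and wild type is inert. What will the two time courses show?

The comparison assumes that injection is a small disturbance shared by both groups, so the delivered volume needs checking. A cylinder 700 μm long and 50 μm wide holds about 1.4 nL. Each 0.5 nL pulse is over a third of that, and 180 pulses total 90 nL, roughly 65 terminal volumes.

Fluid could escape into the adjoining axon or around the pipette, but nearly all of it would have to leave to prevent swelling. That flow would itself flush out ATP and soluble release proteins. Each recording would then differ from its baseline through stretching, dilution and probably rupture, as well as through SOD1. Giving wild type the same volume does not cancel this, because a failing synapse leaves no stable response against which to measure a one-third reduction.

Dose is also compressed in time. The first pulse alone gives roughly 13 μM once mixed, already above the effective concentration, so there would be no gradual approach to threshold.

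As planned, both time courses will most likely fall steeply and erratically within the first few minutes, ending in transmission failure, with wild type appearing toxic too. Pulses should be about a thousandfold smaller. At 0.5 pL each, the total is 90 pL, about 7% of terminal volume, giving roughly 3 μM before losses into the axon. With droplet volume calibrated in oil, loading followed by YFP fluorescence and a buffer-only injection confirmed harmless, wild type should stay near 100% while the mutant declines toward about 67% as it accumulates.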